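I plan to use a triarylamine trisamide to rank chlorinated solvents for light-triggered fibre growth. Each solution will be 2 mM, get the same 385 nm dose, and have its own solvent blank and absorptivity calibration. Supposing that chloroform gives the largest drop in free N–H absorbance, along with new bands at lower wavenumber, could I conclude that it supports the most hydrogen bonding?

Your ranking turns everything consumed into an amount of one thing. If a second process feeds that total, the figures run high, and unequal contributions can scramble their order.

Something comparable happens in cell extracts. The reagent used to capture free cysteine also pulls cysteine from a complex with pyruvate, inflating the reading enough to hide real differences between cultures.

Your second process is photo-oxidation, which depletes free N–H and may vary with solvent. Chloroform could win simply by producing more radical cations.

You could conclude only that each solvent's bonding is at most the calculated value, and upper bounds can't be used to rank the true values. Just a few percent of radicals alters the spectra of several times as many molecules, probably via mixed-valence aggregates, so subtracting their percentage fails. Check where your new bands lie, since these species absorb near 3200 and 1566 cm⁻¹. Give each solvent a dark control of equal age, report radical content by EPR, and shortlist only those in which the stack bands, near 3290 and 1655 cm⁻¹ in chloroform, outgrow that control and prompt scattering confirms assembly.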